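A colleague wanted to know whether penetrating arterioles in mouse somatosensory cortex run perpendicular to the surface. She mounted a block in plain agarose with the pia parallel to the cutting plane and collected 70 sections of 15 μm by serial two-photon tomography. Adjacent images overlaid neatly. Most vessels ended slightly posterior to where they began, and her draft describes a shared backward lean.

The vessels all lean one way, as they would if the images had drifted. Adjacent planes can match while a stack slides up to a few hundred microns, chiefly along one axis. That figure rests on one microscope, but her lean remains unproven, and registering on tissue cannot settle it.

She should embed another block with 90 μm fluorescent spheres, whose centres stay laterally fixed across sections. After matching them between planes, she should fit every plane's offset jointly to their centre displacements by weighted least squares, holding one plane fixed, then subtract the offsets and remeasure.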